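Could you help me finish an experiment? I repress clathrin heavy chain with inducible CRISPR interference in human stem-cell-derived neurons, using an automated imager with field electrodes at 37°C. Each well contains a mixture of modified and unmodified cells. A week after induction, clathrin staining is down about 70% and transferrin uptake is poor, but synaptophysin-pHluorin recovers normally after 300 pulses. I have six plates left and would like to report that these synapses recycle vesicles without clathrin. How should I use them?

Spend those plates on deeper depletion. In mouse hippocampal neurons, about a quarter of normal clathrin can sustain retrieval while transferrin uptake is largely lost. At about an eighth, retrieval slows severalfold, and neither warmth nor long trains can be trusted to bypass the requirement. Your cells may simply have enough clathrin left.

1. Extend induction, adding a second guide if necessary, until at least 90% is gone. Sample daily from your present point, because a few percentage points can change the outcome.

2. Stain for clathrin at every sampling. Divide the background-subtracted somatic signal in modified cells by that in unmodified neighbors. Choose the endpoint from this ratio, since plates may deplete at different speeds.

3. Measure transferrin uptake and retrieval on those same days. Normalize traces as (F − baseline)/(peak − baseline), because depletion can shrink the response. Report the initial decay slope in percent per second, as nearly flat traces give unreliable time constants.

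4. Plot both readouts, as percentages of control, against residual clathrin. This is the decisive analysis, because it shows where each process fails. If retrieval holds throughout, report that it tolerates the depletion you achieved. Compare published claims on the same axis.

5. If retrieval fails, restore wild-type clathrin from a construct your guides do not repress and look for rescue. Confirm that other endocytic proteins are unchanged. Apply acidic buffer, which should quench the lingering signal if the reporter is still exposed to the bath rather than inside slowly acidifying compartments.

Results from different labs are mixed, and the thresholds come from somatic staining in one preparation, so use your plot to check them in human cells. Longer depletion may also have indirect effects that rescue cannot exclude. Finally, these recordings will neither resolve ultrafast endocytosis nor identify which step fails.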